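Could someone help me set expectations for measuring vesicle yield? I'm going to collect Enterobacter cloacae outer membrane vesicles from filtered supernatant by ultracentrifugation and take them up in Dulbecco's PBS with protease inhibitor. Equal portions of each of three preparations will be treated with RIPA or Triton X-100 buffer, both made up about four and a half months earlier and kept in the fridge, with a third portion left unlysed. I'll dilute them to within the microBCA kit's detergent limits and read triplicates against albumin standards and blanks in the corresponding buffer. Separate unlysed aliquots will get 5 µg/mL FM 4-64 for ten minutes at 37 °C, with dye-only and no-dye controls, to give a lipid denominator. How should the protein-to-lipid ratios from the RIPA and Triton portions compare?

The microBCA assay measures the reduction of copper by peptide bonds and certain side chains in a strongly alkaline reagent, usually over an hour at 60 °C. Detergent helps by opening vesicles and exposing protein in the lumen and membrane. Triton X-100 does this gently, while RIPA adds deoxycholate and usually some SDS. Outer membranes resist Triton more than other membranes do, but protein need not be completely solubilized to react, and the hot alkaline incubation itself improves access. FM 4-64 fluoresces when it enters membrane, giving a relative measure of lipid.

In your design, that lipid reading comes from separate unlysed aliquots. The RIPA and Triton portions of each preparation therefore share one denominator, and their ratios can differ only through the protein readings.

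Could four and a half months of storage have weakened the buffers? Most of the detergent would have to be lost, since these buffers typically contain around 1% nonionic detergent, which for Triton is dozens of times its critical micelle concentration. These detergents keep well in the fridge over that period. Triton can accumulate traces of peroxide that affect BCA background, but you are diluting it and using the corresponding buffer in your standards and blanks. Any SDS that has come out of solution in the cold redissolves on warming and mixing. Your protease inhibitor comes with the PBS, and neither lysis buffer touches the lipid assay, so there is no reason to remake them.

Expect the RIPA and Triton portions to give about the same protein-to-lipid ratio, with any small advantage for RIPA likely to be comparable to assay scatter. The unlysed portions may read somewhat lower if some protein remains shielded. Compare the treatments within each preparation, and express the results as micrograms of protein per unit of background-corrected FM 4-64 fluorescence.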